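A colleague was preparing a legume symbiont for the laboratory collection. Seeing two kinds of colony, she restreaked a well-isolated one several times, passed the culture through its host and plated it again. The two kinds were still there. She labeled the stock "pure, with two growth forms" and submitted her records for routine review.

The label is premature, because two closely attached organisms could have passed both of her checks. She should presume a mixture until she has broken up a single colony in sodium deoxycholate buffer, with five minutes of top-speed vortexing, and followed its descendants. Lacking a validated dose, she needs a dilute range and a no-detergent control to find one sparing both kinds. After at least a week on dilution plates, several colonies of each should be regrown and fingerprinted. Stable, genetically different lines need separate stocks. Her label becomes reasonable if matching lines keep producing both forms.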